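A hasty reader takes low carbon in a rinsed soil mineral fraction to mean that the minerals held little. Yet washing out the salt used to separate them also carries off carbon, and more from some soils than from others.

Likewise, few cells beneath a migration membrane may suggest that few crossed. In long assays, however, some cross and fall into the well, particularly when treatment weakens attachment. Both readings mistake what was retained for what was there.

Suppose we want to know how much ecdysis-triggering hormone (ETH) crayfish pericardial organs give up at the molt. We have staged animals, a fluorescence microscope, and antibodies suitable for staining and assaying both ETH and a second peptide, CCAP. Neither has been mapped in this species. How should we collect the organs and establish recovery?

Lifting out an organ also divides material into kept and abandoned portions. Torn edges correspond to the washings, and molt stage to the treatment that loosens cells. If those edges hold ETH, release could be overstated.

Shore crabs show the danger. Their ETH is concentrated on bars that are readily lost, especially near the molt, and this alone can resemble 95% depletion. Widely distributed CCAP misses the loss.

For crayfish, begin with whole-mount double labeling, and accept CCAP as a recovery control only if it occupies the same regions as ETH. Dissect to include those regions, score them before extraction, and reject incomplete organs. If completeness cannot be verified, report amounts recovered and give no depletion percentage.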